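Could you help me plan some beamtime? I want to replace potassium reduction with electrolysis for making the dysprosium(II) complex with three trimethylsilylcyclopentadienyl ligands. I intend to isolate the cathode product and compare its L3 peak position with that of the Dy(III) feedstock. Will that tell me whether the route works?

Position alone could make success look like failure. This reduction fills 5d, moving the peak an electronvolt at most, against 7–8 eV for 4f.

Run product, feedstock and an equal mixture with a shared foil, using vacuum, an unfocused beam and 8–100 K. Differentiate each spectrum twice with matching grid and smoothing. The feedstock's dip 2–3 eV below the peak disappears on reduction, although leftover Dy(III) can hide. Bracket the scans with UV-vis, then admit air and rescan. Pursue electrolysis if the dip is gone, the optical bands persist and air nudges the peak upward.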